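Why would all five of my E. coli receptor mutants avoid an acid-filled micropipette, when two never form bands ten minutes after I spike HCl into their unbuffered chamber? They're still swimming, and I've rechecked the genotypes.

Most likely the two assays ask different things. The pipette tests escape from a local gradient, whereas spiking HCl can acidify the whole unbuffered chamber, so a band ten minutes later also depends on how cells behave in acidified medium. Your two may sense acid gradients perfectly well. To check whether bulk pH could explain it, measure fresh and spent medium after mixing in your dose (stock concentration × added volume / total volume).

All five can escape if their remaining receptors sense acid, so you may need combined deletions to lose the response. A band also usually needs cells pushed from both sides. In E. coli, Tsr drives cells away from acid and Tar draws them towards it, so a mutant with an altered balance can flee strong acid yet never form a band. See whether your two lack Tar or Tsr.

By ten minutes you may also have missed a transient band, or be seeing one formed by oxygen depletion. Film from the moment of addition, match cell densities, medium carryover and mixing, and run a mock spike and a parallel chamber with a pH indicator. Bands after the mock spike would point to oxygen or nutrient gradients, especially if your two lack Aer or Tsr.

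Validate the pipette result too, since outflow can push cells away and strong acid can stop them swimming near the tip. Try a cheY or cheA mutant, plus a pipette containing only medium, particularly if any of your five lacks Tsr. If either gives a clear zone, reduce the pressure or acid concentration, or plug the tip with agarose.

Then compare all five with wild type, filming from five seconds before insertion to 30 seconds after, with outflow too small to change bulk pH. Suspend washed cells in 10 mM potassium phosphate with 0.1 mM EDTA at pH 7, and offer pipettes strongly buffered at pH 6.5, 6 and 5.5, with a matched pH 7 control. Avoid acetate, which also acidifies the cytoplasm. If the two need a larger drop, they are less sensitive. If they respond normally, test pH 8 to 8.5, because they may have lost the alkaline avoidance that forms the band's other edge.

Assign receptors from these movies, and describe the two as defective in band formation after bulk acid addition, which does not make them acid-blind.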